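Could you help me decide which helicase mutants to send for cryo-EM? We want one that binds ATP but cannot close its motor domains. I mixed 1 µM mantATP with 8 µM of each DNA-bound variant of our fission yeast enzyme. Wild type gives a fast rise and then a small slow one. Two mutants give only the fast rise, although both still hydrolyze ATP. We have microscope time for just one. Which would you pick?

Hold off on both, because either may close normally and merely hold mantADP less tightly. Product that leaves loses its enhancement, and if closure limits cleavage and release, this loss can cancel the closure signal. With a product enhancement 1.5 times that of the initial complex, losing a third of the occupancy is enough.

First, measure mantADP binding to all three proteins on DNA. Fit kobs = kon[mantADP] + koff, verify koff by chasing with unlabeled ADP, and compute Kd = koff/kon. Your retention is approximately 8/(8 + Kd), with Kd in µM.

If retention is poor, screen other diphosphates, such as deac-aminoADP, and raise the protein concentration. You want one label with Kd well below that concentration for every variant, and whose triphosphate binds fast and is hydrolyzed. Repeat the comparison with it, since rates depend on the analog.

Then run the correspondingly labeled ATPγS, confirming negligible cleavage. Agreement with quench-flow rates cannot order the events, but a slow phase here supports a pre-cleavage change and argues against sending that mutant.

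A mutant lacking the phase in both tests, despite good retention, is your better candidate.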